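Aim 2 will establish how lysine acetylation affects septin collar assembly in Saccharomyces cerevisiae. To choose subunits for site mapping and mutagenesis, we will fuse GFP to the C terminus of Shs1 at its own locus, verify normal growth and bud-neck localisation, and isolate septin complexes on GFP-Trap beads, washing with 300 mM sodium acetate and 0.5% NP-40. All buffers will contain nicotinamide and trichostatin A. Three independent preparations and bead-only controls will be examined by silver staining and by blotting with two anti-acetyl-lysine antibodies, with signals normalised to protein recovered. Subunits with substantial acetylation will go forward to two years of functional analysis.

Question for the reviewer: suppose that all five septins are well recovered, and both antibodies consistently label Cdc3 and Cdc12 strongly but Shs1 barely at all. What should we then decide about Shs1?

Shs1 would be both the subunit that appears unmodified and the only one carrying GFP. That coincidence matters when the result determines two years of work.

Several other explanations for a weak signal can be set aside. Good recovery and normalisation exclude a simple shortage of protein. General deacetylation during preparation is unlikely with both inhibitors present and strong signals on Cdc3 and Cdc12. The acetate wash should not create those signals, since free acetate does not acetylate lysines without activation, and it is gone before the antibodies are applied. Sequence preference remains possible with any anti-acetyl-lysine antibody, although agreement between two makes it less worrying.

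None of these controls addresses the tag. GFP sits at the end of the long C-terminal extension of Shs1, a plausible region for regulatory modification, where it could hinder an acetyltransferase or alter the contacts needed for acetylation. Normal growth offers little reassurance, because Shs1 is largely dispensable under standard conditions in common laboratory strains. Bud-neck localisation shows that the fusion assembles, but it could do so without being normally modified. Using Shs1 as bait also captures any unassembled Shs1, whereas its partners are recovered only in complexes, which could dilute its signal per unit protein. All three preparations and both antibodies would faithfully reproduce either effect.

I would therefore be confident in advancing Cdc3 and Cdc12, but would conclude only that Shs1-GFP shows little detectable acetylation. The native protein may well behave the same way. I cannot say that interference is more likely than not, but it is credible, and testing it would take weeks.

The decision on Shs1 should wait for one reciprocal purification, with Shs1 untagged and a functional GFP fusion on Cdc3, which also moves Cdc3 away from the similarly sized Shs1 on the gel. If native Shs1 labels substantially, it should go forward. If it remains faint, the applicants can reasonably leave it out.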